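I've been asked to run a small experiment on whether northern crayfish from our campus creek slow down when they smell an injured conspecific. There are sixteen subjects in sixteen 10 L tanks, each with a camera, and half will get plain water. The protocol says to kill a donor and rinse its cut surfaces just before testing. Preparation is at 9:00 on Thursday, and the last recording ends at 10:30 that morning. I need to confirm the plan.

Does making the cue fresh cost me anything here? It would if testing stretched over days or weeks. A new donor every morning would multiply the animals killed and tie each day's responses to a different individual. In that case I would pool about three donors and freeze daily portions, checking them against water because labs differ on how well frozen cue works.

But everything here ends ninety minutes after preparation. All eight cue animals receive the same batch, well inside the working window of about 3.5 hours. Freezing would save no donors and remove no variation, so I'll use fresh rinse as written.

I'll chill the donor for ten minutes, kill it by midline splitting, and collect and filter the rinse. Each tank gets 20 mL of cue or water, assigned at random. Food odor goes in before both five-minute observations, and animals must move for at least 30 seconds at baseline. I'll calculate (after − before)/before for time moving and see whether the cue group is more negative. Thursday's plan stands.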